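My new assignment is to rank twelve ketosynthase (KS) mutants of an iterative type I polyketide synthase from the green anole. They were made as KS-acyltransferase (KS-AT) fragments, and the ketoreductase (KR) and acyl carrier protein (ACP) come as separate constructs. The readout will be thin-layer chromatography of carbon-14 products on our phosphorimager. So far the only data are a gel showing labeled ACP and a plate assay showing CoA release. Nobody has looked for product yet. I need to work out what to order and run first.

Above all, I should test wild-type KS-AT with *E. coli* holo-ACP and the lizard ACP side by side before touching the mutants. A carrier cut from its synthase can take up label and still yield nothing with an active KS. I could get twelve empty lanes, then waste weeks changing linkers and temperatures. A naturally independent carrier may work where those changes fail. The precedent is only one bird enzyme, so my pilot has to decide.

The existing data cannot reassure me. The gel shows only loading, and CoA release may be hydrolysis by the AT.

First, I will measure each carrier's holo fraction by mass spectrometry. I will check loading with and without AT, measure CoA release without ACP, and confirm KS priming with labeled acetyl-CoA. If loading or priming fails, I can use Sfp to preload apo carriers with acetyl and malonyl groups.

Next, each 50 µL reaction gets 100 µM holo-ACP, 5 µM KS-AT, 5 µM KR, 50 µM acetyl-CoA, 50 µM [2-14C]malonyl-CoA and 4 mM NADPH. The buffer is 50 mM phosphate at pH 7.5, 1 mM DTT and 10% glycerol. My controls are no KS-AT, added cerulenin and a catalytic cysteine-to-alanine mutant.

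After three hours on the bench, I will heat with 0.35 M KOH for 20 minutes at 65 °C, acidify and extract into ethyl acetate. I will develop the plate in a solvent that separates my malonate and 3-hydroxybutyrate standards, then image it.

If only the bacterial ACP gives a KS-dependent spot, the KS works and I will screen with that carrier, within the linear time range and without claiming native rates. If the lizard ACP works, I will keep it. If neither does, I will check KR activity on both acetoacetyl-ACPs and try a tethered construct and the whole enzyme, since the KS fragment could be at fault.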